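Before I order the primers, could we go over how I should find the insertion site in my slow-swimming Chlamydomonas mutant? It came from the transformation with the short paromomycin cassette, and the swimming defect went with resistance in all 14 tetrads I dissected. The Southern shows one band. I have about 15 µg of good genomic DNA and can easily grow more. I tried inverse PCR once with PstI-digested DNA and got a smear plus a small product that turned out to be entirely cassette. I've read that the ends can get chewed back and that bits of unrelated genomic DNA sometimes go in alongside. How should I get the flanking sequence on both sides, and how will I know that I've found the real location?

I'd sequence the whole genome, which copes with chewed ends and needs only about 1 µg. Your tetrads and Southern justify it.

1. Order PCR-free, 150 bp paired-end sequencing at 30-fold coverage.
2. Find reads matching the cassette, then map their mates and overhangs to the genome.
3. Check that both flanks converge on one locus. Distant hits suggest passenger DNA or a rearrangement, which nanopore reads can resolve.
4. Amplify each junction using genomic primers beyond any passenger DNA, then across the site. The mutant should lose the wild-type band, and both junctions should follow resistance in your progeny.

The cheaper alternative is RESDA-PCR, with nested outward primers at least 100 bp inside each end. If you retry inverse PCR, choose an enzyme that doesn't cut the cassette, as PstI may have.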